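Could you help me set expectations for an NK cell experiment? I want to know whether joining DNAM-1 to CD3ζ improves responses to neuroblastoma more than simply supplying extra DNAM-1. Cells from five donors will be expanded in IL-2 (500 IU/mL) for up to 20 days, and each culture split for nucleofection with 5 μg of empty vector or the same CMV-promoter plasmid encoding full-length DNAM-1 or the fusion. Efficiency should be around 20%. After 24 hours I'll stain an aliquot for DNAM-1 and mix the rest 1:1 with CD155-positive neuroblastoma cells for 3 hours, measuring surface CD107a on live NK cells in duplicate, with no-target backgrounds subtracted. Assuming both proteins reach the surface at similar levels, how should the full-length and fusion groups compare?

I would expect the fusion to give more CD107a than full-length DNAM-1, with full-length at or modestly above empty vector.

Expanded NK cells already express DNAM-1, which acts mainly as an adhesion and co-activating receptor, so extra copies bring diminishing returns. CD3ζ adds three ITAMs per chain, coupling CD155 binding directly to a strong degranulation signal.

Nucleofection could shift other receptors, but to distort this comparison it would have to do so differently for the two constructs. They share the donor culture, IL-2 exposure, backbone, DNA dose and pulse, so those effects should be much the same. A fusion-specific change large enough to explain the difference within 24 hours is unlikely, and your no-target subtraction accounts for any rise in baseline degranulation.

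Expect a modest gap across all live NK cells. For illustration, a 25-point gain in the transfected 20% would appear as about five points overall. Compare the constructs within each donor, using the five paired differences.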